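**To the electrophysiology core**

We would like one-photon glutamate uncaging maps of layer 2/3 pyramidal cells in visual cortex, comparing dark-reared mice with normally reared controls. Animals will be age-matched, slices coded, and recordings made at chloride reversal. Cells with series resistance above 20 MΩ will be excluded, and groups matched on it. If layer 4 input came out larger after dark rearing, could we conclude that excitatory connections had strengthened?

**Reply**

Unequal recording quality could mimic that result, but your resistance matching addresses it.

However, the flash activates both the senders you care about and cells that can silence them. With any such stimulus, a bigger output can mean either more drive or less restraint.

Somatosensory maps underestimate excitation unevenly across layers, probably because parvalbumin (PV) interneurons fire soonest and block excitatory spikes. If visual cortex behaves likewise, weaker inhibition after dark rearing could pass for stronger connections.

We recommend testing this by silencing PV cells momentarily, avoiding the epileptiform activity that GABA-A blockade brings. Please supply PV-Cre mice injected with Cre-dependent eNpHR3.0 halorhodopsin virus 2–4 weeks beforehand. We'll check expression and spike suppression in both groups, then map each cell with and without 593 nm light spanning 7 ms before to 60 ms after each flash. A difference that disappears would implicate PV inhibition. One that persists would support your interpretation, provided that layer 4 spike counts, measured under the same light, are comparable.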